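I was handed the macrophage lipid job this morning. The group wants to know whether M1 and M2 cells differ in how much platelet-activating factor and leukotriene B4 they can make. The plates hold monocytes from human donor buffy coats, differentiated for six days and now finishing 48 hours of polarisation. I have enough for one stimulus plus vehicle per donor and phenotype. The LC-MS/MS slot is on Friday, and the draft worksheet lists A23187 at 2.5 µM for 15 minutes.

Do I have any reason to change the trigger? The case I know to watch for is polarised mouse bone marrow-derived macrophages. There, brief ionophore treatment can undersell COX and LOX capacity, and I would default to 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours, although even that does little for platelet-activating factor.

These cells are human. Ionophore works well in human macrophages and raises both of the things I have been asked to measure, so the worksheet stands.

I will switch the wells to PBS with 1 mM calcium chloride, add A23187 or matched solvent, and allow 15 minutes at 37 °C. I will stop with ice-cold methanol containing deuterated standards for both analytes and follow our usual extractions. After normalising to protein, I will compare M1 with M2 within each donor.

Reports on stimulus strength are not consistent between labs, so I will look at viability and the stimulated-to-vehicle ratios before interpreting any phenotype difference. I do not need to order anything new.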